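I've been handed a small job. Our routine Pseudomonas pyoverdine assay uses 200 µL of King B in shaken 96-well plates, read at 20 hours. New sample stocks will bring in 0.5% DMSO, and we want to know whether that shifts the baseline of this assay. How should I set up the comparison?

The obvious design puts every replicate in one vessel type, so anything that vessel conceals would be concealed every time. That does happen with pyoverdine: wells can mask reductions that appear in flasks, possibly because oxygen is short. It becomes an error when someone carries the negative beyond plates.

But my question ends at the plate. DMSO might do something in a flask, and our baseline would be no different for it. The routine wells are exactly the conditions I need.

I'll compare cultures with and without DMSO under the usual protocol, using three biological replicates and cell-free blanks. Then I'll report the ratio of density-corrected signals, with its confidence interval, as the solvent's effect in our microplate assay.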